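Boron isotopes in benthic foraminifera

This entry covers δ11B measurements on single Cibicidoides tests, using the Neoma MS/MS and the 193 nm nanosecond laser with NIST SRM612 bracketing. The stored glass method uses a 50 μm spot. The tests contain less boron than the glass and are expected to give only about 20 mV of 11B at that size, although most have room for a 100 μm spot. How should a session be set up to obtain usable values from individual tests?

1. Enlarge the beam to 80 μm on both tests and glass, keeping them within 10 μm. On this instrument, widening only the sample beam raises measured δ11B, even though a plasma-loading model predicts a fall.
2. Use about 4.5 J/cm² and 12 Hz on both. With beams and settings matched, expect means to agree with reference values within uncertainty.
3. Aim for at least 40 mV of 11B, because reproducibility is typically better than 1‰ from about that level.
4. Check the set-up with a homogeneous, boron-rich carbonate standard. Hold the glass at 80 μm and interleave carbonate triplicates near 57, 80 and 113 μm, which give half, equal and double the area.
5. Compare each mean with the accepted δ11B. Subtracting the matched result would make that size look perfect by definition.
6. If the tests ablate very quickly, confirm accuracy at matched beams with a standard that does too, so that the check represents your samples.
7. Check accuracy before taking both beams above 80 μm, since that leaves the established range. Otherwise, run the session at 80 μm throughout.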